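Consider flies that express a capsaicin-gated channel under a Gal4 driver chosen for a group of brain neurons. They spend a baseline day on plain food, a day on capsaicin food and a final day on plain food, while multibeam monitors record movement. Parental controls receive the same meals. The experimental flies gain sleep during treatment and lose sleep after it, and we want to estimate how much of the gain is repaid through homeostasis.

The usual estimate divides sleep lost by sleep gained, which assumes without evidence that the gain caused the loss. Ingested capsaicin can also activate any ventral nerve cord cells that the driver labels.

For each phase, define E = (experimental sleep − its baseline) − (control sleep − its baseline). This removes shared food effects but retains contributions from all labelled cells. In a simple additive model with brain contribution B and cord contribution C:

E(treatment) = B₁ + C₁

E(recovery) = B₂ + C₂

A positive B₁ and a negative C₂ can therefore mimic repayment even when B₂ is zero.

To remove C, add tsh-Gal80, confirming by imaging that cord expression disappears and the brain target remains. Run flies with and without Gal80 together, each with parental controls, and test E(with Gal80) − E(without Gal80) for each phase.

If treatment sleep is comparable but the loss disappears, the loss requires tsh-expressing cells and should not be called repayment. Weaker induction is ambiguous, and survival of both phases only leaves homeostasis possible. Such separation has little direct evidence, so test it in your own driver.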